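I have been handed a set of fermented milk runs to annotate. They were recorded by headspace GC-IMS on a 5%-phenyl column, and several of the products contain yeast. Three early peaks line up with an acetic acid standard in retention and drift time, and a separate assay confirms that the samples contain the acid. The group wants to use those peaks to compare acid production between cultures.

The assay doesn't show that IMS sees the acid, which can go undetected even around 700 mg/L. Ethyl acetate and diacetyl together could supply all three peaks. Labs differ on this overlap, so I must check ours by running all three standards separately. I'll also measure a similar product with little yeast activity and at least as much acid. If the peaks are missing there, I'll tentatively relabel those matching the aroma standards and report the acid from the assay. If diacetyl overlaps, I'll try a drift tube near 120 °C or a polar column.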